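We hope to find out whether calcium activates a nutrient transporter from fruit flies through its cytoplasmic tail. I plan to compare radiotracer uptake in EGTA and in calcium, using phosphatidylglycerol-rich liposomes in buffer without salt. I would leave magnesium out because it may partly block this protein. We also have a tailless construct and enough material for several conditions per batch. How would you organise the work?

First find out whether your assay needs a divalent cation. With human citrin in anionic liposomes and salt-free buffer, chelation can eliminate uptake, and calcium rescues it independently of the sensor. That is only a possibility for your fly protein, and because magnesium may block it, check before adopting magnesium routinely.

Divide one liposome batch four ways, keeping pH constant:

1. Use EGTA alone.
2. Use EGTA with excess calcium.
3. Use EGTA with 1–2 mM free magnesium.
4. Use EGTA with both metals, matching the free magnesium in the third portion.

Full transport in the first portion means your assay is unaffected and you can omit magnesium. If magnesium restores uptake and calcium adds nothing further, make no claim of regulation. Comparing the second and fourth portions helps reveal block, which could make a failed magnesium rescue inconclusive.

If the fourth portion exceeds the third, try more magnesium as far as block allows, since the amount needed is uncertain. Assign regulation to the tail only if that difference persists and the tailless protein transports without showing it.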